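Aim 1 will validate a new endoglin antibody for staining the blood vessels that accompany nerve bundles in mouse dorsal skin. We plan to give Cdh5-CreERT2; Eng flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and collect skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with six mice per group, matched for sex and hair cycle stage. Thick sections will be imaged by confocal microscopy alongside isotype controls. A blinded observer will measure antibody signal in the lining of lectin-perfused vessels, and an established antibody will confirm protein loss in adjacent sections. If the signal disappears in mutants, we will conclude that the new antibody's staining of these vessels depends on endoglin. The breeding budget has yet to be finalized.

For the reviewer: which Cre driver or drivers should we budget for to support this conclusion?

The claim concerns staining in the vessel lining, and Cdh5-CreERT2 deletes in the endothelial cells that form it. The case for another driver would be that pericytes, smooth muscle or cells of the neighboring nerve might also carry endoglin and lie close enough to blur into the measurement. That would leave residual signal in mutants, however. It could complicate an incomplete loss, but would not produce the disappearance on which the applicants rest their conclusion.

The induction schedule matters more to whether this driver suffices. Tamoxifen at 200 µg/g is a substantial dose, and I would expect broad endothelial recombination at this age. Raising it would probably add toxicity faster than deletion. Two weeks should allow existing endoglin to turn over, while a longer wait would give vessels more time to remodel without clearing much more protein. Some cells in the vessels beside nerves might escape recombination, but the established antibody on adjacent sections should expose either escape or lingering protein. A constitutive endothelial driver would be no remedy, since losing endoglin during development is expected to kill the embryo.

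I also considered whether signal could vanish for the wrong reason. Endoglin loss can alter vessel structure and flow, so missing vessels might be mistaken for missing staining. Measuring only within lectin-perfused vessels guards against this, because each vessel is identified independently of the antibody. The Cre-negative and Cre-only groups address effects of tamoxifen and the recombinase, and matching hair cycle stage addresses the accompanying changes in skin vasculature. Poor antibody penetration in thick sections should affect controls too, so it is unlikely to mimic a loss confined to mutants.

I am confident that disappearance of signal under these conditions would support the stated conclusion, which is appropriately limited to endoglin dependence in these vessels. Mural or neural crest drivers would address expression in other cells, which this aim does not claim to establish. I recommend budgeting for Cdh5-CreERT2 alone, with the control groups already described, and proceeding as proposed.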